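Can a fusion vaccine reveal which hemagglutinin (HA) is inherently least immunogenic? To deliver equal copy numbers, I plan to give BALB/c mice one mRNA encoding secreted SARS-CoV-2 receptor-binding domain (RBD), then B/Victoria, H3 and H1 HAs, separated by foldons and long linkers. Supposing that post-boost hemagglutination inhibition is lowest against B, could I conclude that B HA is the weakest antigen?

Best answer: Each item in your ranking occupies a different place in one molecule. Whenever placement can affect performance, as it can for tethered protein domains, identity and position are confounded.

Your B HA comes after RBD, which depresses B titers in mice, and H3 titers as well, while leaving H1 alone. B HA may need a free N-terminus to fold, though that is untested and the evidence involves a single strain. You could be attributing your construct's handicap to the antigen, so the conclusion wouldn't follow.

Move B HA to just after the signal peptide, follow it with H3 and H1, and put RBD last. Foldons and long linkers are no substitute for that change. Confirm full-length secretion, and add separately encoded HAs at matched molar doses. Compare fused with separate for each strain, since raw titers against different strains also reflect differences in assay sensitivity.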